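Where does a false assumption go when the fit looks good? Virologists count the genomes founding a plant cell's infection from how often two fluorescent colours coincide. Assume equal colour shares when they are unequal, and the scarcity of two-colour cells becomes too few founders.

Chemists fitting neutron scattering assume one blurred step between oil and water. Sugar surfactants probably add another layer, and the fitted interface comes out too large and too smooth. In both cases, adjustable numbers pay for a fixed one.

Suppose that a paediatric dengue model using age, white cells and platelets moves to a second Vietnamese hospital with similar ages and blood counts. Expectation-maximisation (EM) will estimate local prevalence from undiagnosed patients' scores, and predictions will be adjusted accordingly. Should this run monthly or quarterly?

EM also holds something fixed: how cases and non-cases look. Other hospital differences probably end up in prevalence, as unequal colours end up in founder number. For dengue the error is typically upward, by about a fifth, so either schedule risks inflating children's predicted risks.

Unlike the colour shares, this assumption cannot be freed with the data already collected. Schedule confirmed diagnoses instead. Test consecutive eligible children regardless of score, about 100 for ±10 percentage points or 400 for ±5. Add logit(local prevalence) minus logit(training prevalence) to each prediction's logit, check calibration on held-out confirmed patients, and refresh the sample as seasons change.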